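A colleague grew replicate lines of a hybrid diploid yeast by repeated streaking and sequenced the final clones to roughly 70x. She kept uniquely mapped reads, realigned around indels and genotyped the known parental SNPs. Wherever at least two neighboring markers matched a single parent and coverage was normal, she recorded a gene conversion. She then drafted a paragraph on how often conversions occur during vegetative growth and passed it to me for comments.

My review said that the read processing was sound, but the total was not ready to use. Two adjacent calls often come from the same reads, so one alignment problem can produce both. Across a whole genome, such errors can rival the rare real events. Her coverage check argues against deletions without showing that the sites are homozygous.

I asked her to recount using runs of ten or more SNPs, filtering before she joins nearby runs. Everything smaller, particularly the pairs and triplets, should lose the label "conversion" and stay out of the rate unless independently confirmed.

Because ten is a starting value with narrow support, I also asked for sequences of all four spores from a tetrad of several lines. Homozygous regions will segregate 4:0, whereas 2:2 or 3:1 contradicts the call. She should calculate the contradicted fraction at each marker count and adopt, for all lines, the lowest threshold from which contradictions cease. The revised paragraph should show how the total depends on that threshold and acknowledge that some true short events are excluded.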